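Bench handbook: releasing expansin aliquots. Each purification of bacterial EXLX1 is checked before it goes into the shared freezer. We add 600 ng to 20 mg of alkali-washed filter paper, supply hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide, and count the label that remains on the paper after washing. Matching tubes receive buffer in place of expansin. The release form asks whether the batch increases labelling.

A quick test at HTG's optimum, pH 5.5, could reject a good batch, because stimulation is negligible there.

1. Start at pH 4.5, where the boost should be greatest.
2. Test fresh expansin against buffer at pH 4.5, 5.5, 6 and 6.8, because supporting evidence is limited. Expect moderate gains at the last two.
3. Divide blank-corrected expansin counts by blank-corrected buffer counts. Adopt the pH with the highest reproducible ratio, since contrast reveals activity.
4. Include 0.33 mg/ml bovine serum albumin throughout. It masks nonspecific protein effects while genuine stimulation persists.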